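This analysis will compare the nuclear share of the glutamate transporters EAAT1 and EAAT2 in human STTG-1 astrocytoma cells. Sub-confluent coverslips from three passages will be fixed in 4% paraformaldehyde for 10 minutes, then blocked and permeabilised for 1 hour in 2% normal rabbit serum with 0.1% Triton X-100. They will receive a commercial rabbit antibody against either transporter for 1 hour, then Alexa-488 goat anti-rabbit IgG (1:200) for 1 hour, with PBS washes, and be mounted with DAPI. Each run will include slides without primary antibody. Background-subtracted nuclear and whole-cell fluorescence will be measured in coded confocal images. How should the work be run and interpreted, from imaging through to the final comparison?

Replace the rabbit serum with normal goat serum before imaging, because the planned staining cannot give reliable nuclear shares. Could the signal reflect antibody binding to something else? Here that is expected: the block leaves rabbit IgG throughout the permeabilised cells, and the anti-rabbit secondary will label it. No-primary slides should reveal this, but subtraction cannot reliably rescue it, and shared background would pull both transporters towards the same value.

After restaining, confirm dark no-primary slides and check each primary by knockdown. Acquire unsaturated stacks at fixed settings, define nuclei with DAPI, and divide background-subtracted nuclear by whole-cell integrated fluorescence. Compare EAAT1 with EAAT2 using the three paired passage means.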